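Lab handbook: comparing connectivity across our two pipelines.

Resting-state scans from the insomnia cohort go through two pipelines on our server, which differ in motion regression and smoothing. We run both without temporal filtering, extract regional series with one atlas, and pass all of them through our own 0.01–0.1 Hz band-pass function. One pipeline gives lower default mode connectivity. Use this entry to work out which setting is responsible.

Series prepared elsewhere can be labelled "filtered" without ever having been filtered, which calls for comparing variants and spectra, then matching the filters. Here we apply one filter to everything ourselves, so proceed directly to the documented differences.

1. Convert correlations with z = arctanh(r) and subtract between pipelines within each subject, so that individual baselines cancel.
2. Swap only the motion model, then only the smoothing, because simultaneous changes cannot be separated.
3. Rank the settings by how much of the gap each swap closes, since that measures their contributions.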